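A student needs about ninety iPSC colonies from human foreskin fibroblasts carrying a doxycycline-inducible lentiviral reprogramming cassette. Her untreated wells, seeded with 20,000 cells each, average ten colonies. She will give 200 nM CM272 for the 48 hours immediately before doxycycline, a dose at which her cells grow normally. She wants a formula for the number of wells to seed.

If each of N cells reprograms with probability p, a well averages Np colonies. Easier chromatin binding multiplies this by a gain g, provided the factors are still supplied. That condition can fail completely when CM272 follows Sendai transduction, probably because interferon response genes block the vector's RNA replication. Her cassette is integrated DNA, and the drug leaves its expression unchanged, so ordinary scaling applies: wells = target / (Npg). Taking g as roughly three gives 90 / (10 × 3) = 3 wells. She should add spares and vehicle controls, then proceed.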